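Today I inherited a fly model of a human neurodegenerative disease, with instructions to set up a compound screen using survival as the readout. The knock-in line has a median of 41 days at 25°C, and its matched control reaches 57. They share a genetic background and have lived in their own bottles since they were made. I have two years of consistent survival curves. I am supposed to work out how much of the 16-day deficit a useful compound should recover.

The usual move is to treat the deficit as the disease phenotype, but that assumes the knock-in is all that separates these bottles. Fly stocks commonly carry Nora virus without obvious symptoms, and a persistent infection would give consistent curves too. An infected model looks falsely frail, just as an infected control can make a mutant look 30–60% longer-lived. Those sizes are uncertain, so I need to measure what cleaning does here.

Even 57 days bothers me, since healthy wild types can manage 70–90. Both lines might be infected, and the costs need not cancel across genotypes. Before ordering compounds, I will do the following.

1. I will age flies from both stocks for at least three weeks, because young flies may have low titres. Then I will run RT-qPCR for Nora, Drosophila A, C, and sigma viruses, with a known positive and a fly reference gene.
2. If anything turns up, embryos from both lines get three minutes in 3% bleach and two distilled water rinses of a minute each. Sigma travels inside the egg, so bleach would not solve that one.
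3. I will add back cultured commensals. Seeding vials with the old control's feces could reinfect everything.
4. After at least two generations, I will retest before collecting experimental flies. Clean stocks will be flipped separately, and old flies from every cohort will be tested throughout the screen.
5. I will run three independent cohorts alongside a second wild type, noting any abdominal bloating as a nonspecific warning. The cohort medians go into an ANOVA with multiple-comparison correction.

If the deficit disappears, some removable agent was probably responsible, though I will not have proved which. If it survives, I will confirm it with an independently made line and set the screening threshold from the clean baseline.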